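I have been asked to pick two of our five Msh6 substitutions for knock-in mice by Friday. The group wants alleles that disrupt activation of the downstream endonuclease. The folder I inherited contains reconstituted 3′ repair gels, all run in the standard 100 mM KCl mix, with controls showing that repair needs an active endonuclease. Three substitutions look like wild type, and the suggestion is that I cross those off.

These bands form whenever enough nicking occurs in that particular buffer. At 100 mM KCl, a defective protein may manage full, endonuclease-dependent repair, so I could discard the very allele we want. Before choosing, I will request repair and nicking assays on all five beside wild type, each at 100 and 140 mM total KCl, storage buffers included. Any allele whose background-subtracted activity drops relative to wild type stays on my list. The precedent for 140 mM is slim, so I will come down if wild type suffers there.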